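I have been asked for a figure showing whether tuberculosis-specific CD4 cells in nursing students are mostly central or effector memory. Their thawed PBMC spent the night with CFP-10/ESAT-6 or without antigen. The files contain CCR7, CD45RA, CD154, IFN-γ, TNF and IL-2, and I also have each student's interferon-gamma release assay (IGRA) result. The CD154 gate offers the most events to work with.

Before describing specific cells, I need to establish who has any. Memory proportions are not corrected for background, so a non-responder would give me a convincing profile of irrelevant cells.

That makes the large CD154 gate a poor starting point. After overnight culture its background can be high, and subtraction leaves both noise and non-specific activation. Many unsensitised students could end up in my figure.

I will instead gate CD4 cells expressing any of IFN-γ, TNF or IL-2. For each student, I will compare positive and negative counts between wells with a one-sided Fisher's exact test, then apply Benjamini–Hochberg correction across students. Inclusion requires both an adjusted value of 0.01 or less and a stimulated frequency at least triple the unstimulated one. Only then will I examine CCR7 and CD45RA on their cytokine-positive cells.

Cells expressing CD154 alone will get a separate table, marked as having unconfirmed specificity. Evidence about them is thin and laboratories disagree, so I will check how well each readout separates our IGRA-positive and IGRA-negative students.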